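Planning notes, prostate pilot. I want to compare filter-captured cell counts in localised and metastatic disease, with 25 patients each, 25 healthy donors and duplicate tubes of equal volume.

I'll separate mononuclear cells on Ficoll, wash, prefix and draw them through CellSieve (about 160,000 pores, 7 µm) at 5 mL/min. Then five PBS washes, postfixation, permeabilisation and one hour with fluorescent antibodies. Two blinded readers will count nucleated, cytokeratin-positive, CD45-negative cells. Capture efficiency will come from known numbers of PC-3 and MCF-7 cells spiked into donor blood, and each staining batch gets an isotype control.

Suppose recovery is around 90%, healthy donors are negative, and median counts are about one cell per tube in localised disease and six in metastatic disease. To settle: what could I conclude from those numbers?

The filter selects by size and deformability. Most leukocytes squeeze through 7 µm pores, while larger epithelial cells, stiffened by prefixation, stay behind. Staining then separates these from retained leukocytes.

PC-3 and MCF-7 both carry extra chromosomes, so could I be validating a filter that misses chromosomally normal cells? Karyotype would have to act through size or stiffness. Rearrangement alone adds no bulk, and even halving cell volume reduces diameter by only about 20%. A cell of roughly 16–18 µm would become 13–14 µm, still well above the pore size. To create a sixfold difference, the filter would have to miss more than four-fifths of the cells in localised disease, which ploidy alone is unlikely to cause.

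I could therefore conclude that the assay recovers spiked cells efficiently, has low background in healthy blood, and finds more circulating tumour cells, as defined by these markers, in metastatic than in localised disease. The 90% describes the spiked lines, so I will report patient counts as observed, without correcting by it.

For analysis, I will average each person's duplicates and compare the 25 patients per group with a Mann–Whitney test, giving the shift with a confidence interval, the proportion positive and reader agreement. At around one cell per tube, sampling alone leaves roughly a third of tubes empty, so some discordant duplicates are expected. Provided the interval excludes zero, the pilot supports an association with stage and justifies a larger study.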